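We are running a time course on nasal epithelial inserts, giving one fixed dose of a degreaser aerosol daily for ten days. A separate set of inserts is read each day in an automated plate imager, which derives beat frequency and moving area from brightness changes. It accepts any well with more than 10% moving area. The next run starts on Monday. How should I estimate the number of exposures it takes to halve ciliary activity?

Add tissue health measurements to each day's reading, because repeated exposure may kill the later inserts. Your imager gets both outputs from one signal. A largely dead culture can clear the 10% rule with a believable frequency, making late damage look like adaptation.

Collect basolateral medium for lactate dehydrogenase (LDH), image, wash, measure resistance and run resazurin on the same inserts. Fix some for histology. Percent viability is 100 × (sample − blank)/(vehicle − blank), using that day's vehicle-exposed inserts from the same donor.

Call an insert destroyed when viability is low and high LDH, a collapsed barrier or cell loss supports that finding. Neither LDH nor resistance is enough alone. Try 50% as the boundary, and settle it against pilot sections, since this rule has not been validated for your imager or schedule.

Omit destroyed inserts from both time curves and report their number by day. Keep low moving areas from survivors, but use their frequencies only where area exceeds background and you can see beating. Finally, recalculate the halving time with 30% and 70% boundaries and with nothing excluded.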